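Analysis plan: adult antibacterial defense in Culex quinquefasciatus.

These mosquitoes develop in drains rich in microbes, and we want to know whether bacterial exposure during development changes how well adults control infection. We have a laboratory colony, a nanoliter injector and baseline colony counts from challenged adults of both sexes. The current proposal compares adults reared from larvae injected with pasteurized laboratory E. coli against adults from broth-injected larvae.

Make live E. coli the primary larval exposure. In Anopheles, killed cells give essentially no adult benefit, while live cells or undegradable particles lower loads by more than half, apparently because they persist through metamorphosis. The proposal as written could therefore miss a real response. The evidence is slim and may not transfer to Culex, so retain killed cells as a comparison.

1. Culture a tetracycline-sensitive laboratory strain overnight in LB at 37°C. Bring it to an OD600 of about 5 and use it fresh.
2. Deliver 69 nL into the mesothorax of early fourth instars, targeting 34,000 colony-forming units. Confirm beforehand that Culex tolerates this.
3. Plate every inoculum, since turbidity is an unreliable guide. Calculate dose as colonies × dilution factor × injected volume ÷ plated volume, using the same volume units.
4. Set up four comparison arms: no treatment, sterile LB, culture heated at 95°C for 10 minutes, and 1 µm carboxylate-modified microspheres at 0.2% solids in PBS.
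5. Give five-day-old adults a similar dose of tetracycline-resistant E. coli. Homogenize each after 24 hours and spread on tetracycline agar, where the larval strain cannot grow.
6. Reserve unchallenged adults for hemocyte counts and for plating on agar that supports the larval strain.
7. Perform at least three independent trials, each with ten or more adults per arm and sex. Model load by treatment, sex and their interaction, blocking by trial, because the sexes can differ in both baseline and response.

Protection from live cells and beads, but not heated cells, would support persistence. Protection from heated cells would show that dead bacteria suffice in this colony. If live cells and beads both fail, verify delivery before accepting a negative result.

Use the term transstadial immune activation if unchallenged adults retain the bacteria or have extra hemocytes, and reserve priming for immunity that has returned to baseline. Draw no conclusions about survival or parasite resistance from clearance alone.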